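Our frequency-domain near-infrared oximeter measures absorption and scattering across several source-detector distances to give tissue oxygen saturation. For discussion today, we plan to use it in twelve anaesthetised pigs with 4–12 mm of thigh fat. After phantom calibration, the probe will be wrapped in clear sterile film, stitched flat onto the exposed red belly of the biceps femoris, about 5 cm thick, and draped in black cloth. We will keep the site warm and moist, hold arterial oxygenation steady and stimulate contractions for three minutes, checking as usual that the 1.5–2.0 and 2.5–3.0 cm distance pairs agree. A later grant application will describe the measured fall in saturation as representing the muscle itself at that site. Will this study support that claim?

Fat 4 to 12 mm thick would ordinarily worry me, because the multidistance calculation treats tissue as uniform, and light at these separations samples only about the top 1 to 1.5 cm. Through skin, much of the signal could come from fat. But does the light cross any of that layer here? The probe is stitched directly onto exposed muscle, so skin and subcutaneous fat are outside the path, and their variation between pigs is irrelevant.

Is the muscle deep enough to contain the measurement? At about 5 cm, it is more than three times the typical sampling depth. Red muscle absorbs strongly enough that very little light will reach underlying tissue and return, so this is close to the ideal geometry for the instrument.

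Could the film or the contractions distort the readings? A clear layer can carry light sideways, but thin film pressed against wet tissue leaves little room for that. A uniform transmission loss also leaves the slopes of log intensity and phase against distance unchanged. Stitching limits movement, the cloth excludes room light, and appreciable leakage or lifting would tend to make the near and far pairs disagree, which is already being checked. Surface cooling and drying are controlled too, and steady arterial oxygenation removes systemic desaturation as an explanation for the fall.

What about myoglobin? Its near-infrared spectrum is almost the same as that of haemoglobin, so the reading combines oxygenation in the small vessels with oxygenation inside the fibres. Would that undermine the wording? It would matter for a claim about blood alone, but both pigments lie within the muscle. The claim is also confined to that site, so it does not require the whole thigh to behave alike.

Yes, I am confident that this design supports describing the measured fall as a change in the tissue oxygen saturation of the muscle itself at that site. Go ahead as planned.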